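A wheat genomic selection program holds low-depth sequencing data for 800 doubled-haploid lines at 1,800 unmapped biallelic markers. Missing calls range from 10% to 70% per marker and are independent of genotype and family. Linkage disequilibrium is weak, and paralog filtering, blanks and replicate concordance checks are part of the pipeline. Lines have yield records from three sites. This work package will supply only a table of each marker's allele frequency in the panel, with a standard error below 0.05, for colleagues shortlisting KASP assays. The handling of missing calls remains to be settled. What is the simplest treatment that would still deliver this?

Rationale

The deliverable is one allele frequency per marker, so the treatment of missing calls depends on whether the observed calls alone are representative and numerous enough. Missingness is independent of genotype and family, which makes the lines called at each marker a random sample of the panel. Preferential loss of one allele, the usual worry with sparse sequencing, is thereby excluded.

Precision is set by the worst marker. With 70% missing, 240 of the 800 lines remain. Doubled haploids contribute one independent allele each, so the sample size is 240 rather than 480. At a frequency of 0.5, where variance is greatest, the standard error is the square root of 0.25 divided by 240, or about 0.032. Relatedness among lines does not undermine this, because the target is the panel itself and sampling within it is random. Allowing for the finite panel actually lowers the figure to about 0.027.

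Low depth could matter if heterozygotes were being mistaken for homozygotes, but these lines are essentially homozygous, and even one correct read identifies the allele. Reads from wheat's homoeologous genomes could distort frequencies, as could contamination, yet paralog filtering, blanks and replicate concordance already address those errors. Filling in missing calls would not repair any that remained.

Imputation would be worthwhile only if it supplied needed information. With unmapped markers and weak linkage disequilibrium, other loci predict a missing genotype poorly, while substituting the marker mean simply returns the same frequency and invites an overstated sample size. A complete matrix may be useful for modeling the yield records from three sites, but that work lies outside this package.

Missing calls will therefore be left missing. Each frequency will be calculated as the number of called lines carrying the allele divided by the number of lines called, and tabulated with that count and its standard error. Under the stated conditions, there is very little doubt that all 1,800 markers will meet the precision requirement.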